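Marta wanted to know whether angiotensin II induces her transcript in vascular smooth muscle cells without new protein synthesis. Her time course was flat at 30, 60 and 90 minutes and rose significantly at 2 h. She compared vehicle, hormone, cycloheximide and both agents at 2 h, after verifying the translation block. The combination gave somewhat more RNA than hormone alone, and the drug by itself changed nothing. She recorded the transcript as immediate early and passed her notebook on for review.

The transcript was still flat at 90 minutes, which makes 2 h the onset of its induction. A 2 h comparison misleads when a transcript rises earlier, giving drug-treated cells time to make up an initial shortfall. Here there was no earlier induction to inhibit. Marta can use the ordinary calculation on linear values: inhibition is 1 − (combined − vehicle)/(hormone − vehicle). Hers is negative, well under the conventional 20% cutoff, and allowing for the drug alone changes nothing. Immediate early transcripts can start this late, and her entry stands.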